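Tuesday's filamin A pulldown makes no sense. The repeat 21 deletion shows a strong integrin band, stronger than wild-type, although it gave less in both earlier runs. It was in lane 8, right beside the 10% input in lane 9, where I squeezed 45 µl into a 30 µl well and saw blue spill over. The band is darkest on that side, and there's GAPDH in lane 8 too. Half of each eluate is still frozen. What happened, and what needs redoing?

Input almost certainly spilled from lane 9 into lane 8. You saw it overflow, the band is darkest on that side, and GAPDH shouldn't be in a clean eluate. Disregard that lane.

Only the gel needs redoing. Run the frozen eluates together, with no more than 25 µl per well and an empty lane between them and the input. Load less input or use wider wells, and blot for integrin, GAPDH and the filamin bait so you can compare integrin per unit of bait.

I expect GAPDH to vanish and the deletion to fall below wild-type again. If GAPDH persists, lysate got into the eluate itself, so repeat the pulldown, moving the beads to fresh tubes for the last wash.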